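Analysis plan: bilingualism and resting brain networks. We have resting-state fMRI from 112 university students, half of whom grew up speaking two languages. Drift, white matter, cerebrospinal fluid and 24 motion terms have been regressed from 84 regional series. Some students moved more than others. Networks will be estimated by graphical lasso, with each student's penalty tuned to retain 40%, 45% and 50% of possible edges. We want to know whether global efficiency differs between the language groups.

We will fit graphical lasso directly to the cleaned series. Its metrics depend prominently on head motion at about 5–25% edge density. In that range, we would regress the global signal out before fitting, since including it as an extra node leaves the dependence unchanged. Our graphs retain at least 40% of edges, where graphical lasso alone shows few motion effects, so the usual pipeline stands. At each density, we will fit efficiency ~ language group + mean framewise displacement + mean connectivity, the last term being each student's average pairwise correlation.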